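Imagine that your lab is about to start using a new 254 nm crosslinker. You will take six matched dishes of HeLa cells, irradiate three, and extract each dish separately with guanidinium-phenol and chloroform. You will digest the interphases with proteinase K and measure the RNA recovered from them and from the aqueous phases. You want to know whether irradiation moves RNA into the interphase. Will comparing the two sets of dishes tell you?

Yes, it will. Some of you are hesitating because you remember that this design can mislead, so let's recall when. If you measure a protein in the interphase and call it an RNA binder because it rises with UV, you may be wrong. Some protein rises with no detectable RNA on it. For that kind of claim, you would purify the complexes with lithium chloride and look for an RNase-dependent shift on a gel.

Now look at what we are measuring today. It is the RNA itself. We digest the protein away and make no claim about any particular one. Free protein in that layer, however it gets there, doesn't enter our answer. Separately extracted, unirradiated dishes are the right control.

So go ahead in the ordinary way. Rinse all six dishes and drain them. Irradiate three with their lids off, and handle the other three identically with the lamp off. Lyse each in the same volume of guanidinium-phenol, add chloroform, mix and spin. Save the aqueous phase. If you re-extract the interphase, do so equally for every dish, and keep those aqueous phases too.

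Next, recover each interphase, digest it with proteinase K, and purify the released RNA. Purify the aqueous RNA as well. Remove DNA from both fractions so that you don't count it by mistake, and quantify everything with the same assay.

For each dish, divide the amount of interphase RNA by the sum of interphase and aqueous RNA. You now have three fractions with UV and three without. Compare them, keeping an eye on the spread between dishes. A working crosslinker should give you a larger share at the interphase and a smaller share in the aqueous layer. If you see that clearly, conclude that UV is moving RNA into the interphase, and put the instrument to use.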